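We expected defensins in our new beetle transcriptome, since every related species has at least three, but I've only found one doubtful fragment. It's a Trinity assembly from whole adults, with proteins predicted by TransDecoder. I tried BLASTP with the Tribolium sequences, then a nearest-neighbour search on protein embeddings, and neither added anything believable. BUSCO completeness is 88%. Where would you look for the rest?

I'd look in the Trinity nucleotide assembly first. TransDecoder's default minimum is 100 amino acids, and many insect defensin precursors are shorter, so they were probably discarded. Both your searches used that protein set and would share the same blind spot.

Run TBLASTN against the unfiltered assembly with Tribolium and closer beetle defensins, using both full precursors and mature peptides, with -evalue 10 and -seg no. Inspect weak hits for the six conserved cysteines. What comes back tells you where to go next:

- If you find complete ORFs, protein prediction was the problem. Rerun TransDecoder.LongOrfs with -m 40 and search longest_orfs.pep directly, because the Predict step can still drop real short proteins. Use hmmsearch with the Pfam arthropod defensin profile, Defensin_2, or one built from beetle sequences, to catch divergent copies.
- If you find only fragments, suspect low coverage or collapsed paralogues. Search the reads with DIAMOND blastx in a sensitive mode, then assemble the matches and their mates separately, or try rnaSPAdes. Include your doubtful fragment as bait to see whether it extends.
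- If the reads have almost nothing either, the genes may not have been expressed. Many defensins are barely transcribed without infection, and 88% BUSCO says little about inducible genes. Check attacins and coleoptericins too, since their scarcity would support this explanation.

A convincing candidate should have a signal peptide, usually a propeptide ending in a basic cleavage site, and a mature peptide of roughly 40 residues with the expected cysteine spacing. Check before collapsing similar transcripts, as clustering can merge real paralogues, and remember that Trinity isoforms aren't a reliable gene count.

If expression is the obstacle, prick adults with a mix of heat-killed E. coli and Micrococcus luteus, then collect RNA at 12 to 24 hours alongside untreated controls. Low-coverage genome sequencing is the alternative if live beetles are scarce, and you'd need genomic evidence before claiming any loss.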